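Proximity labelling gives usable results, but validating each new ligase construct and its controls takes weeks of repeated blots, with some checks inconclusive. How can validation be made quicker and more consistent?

I'd use one fixed validation experiment, with pass criteria written beforehand and the same reference samples on every blot. Repeats often come from having nothing to judge a weak result against, so freeze single-use aliquots of lysate from a working construct and from untransfected cells.

Screen constructs in parallel by transient transfection before making stable lines. Include the fusion with and without biotin, a compartment-matched ligase control and untransfected cells. For TurboID, start with 50 µM biotin for 10 to 30 minutes. Run one two-colour blot for tag and streptavidin, with a total protein stain, and image a parallel plate for both. Block with BSA, since milk contains biotin.

Pass a construct if it is full length, correctly localised and labels other proteins above background. Don't rely on self-biotinylation, which varies between enzymes and fusions. Unfused AirID, for example, can be active with no biotin band at its own size, so if that control looks blank, test it on an AviTag substrate before rebuilding it. Then confirm expression and localisation in the stable line and do one small pulldown for a known partner.

Let the references settle unclear results. If the positive lysate fails, repeat the detection. If it works but your tag is absent, check expression or induction. If the tag is present without labelling of other proteins, try longer labelling once, then change the terminus or linker. Cloning both orientations at the outset saves a round, and if blots remain ambiguous, a small mass spectrometry pilot is usually more informative than another repeat.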